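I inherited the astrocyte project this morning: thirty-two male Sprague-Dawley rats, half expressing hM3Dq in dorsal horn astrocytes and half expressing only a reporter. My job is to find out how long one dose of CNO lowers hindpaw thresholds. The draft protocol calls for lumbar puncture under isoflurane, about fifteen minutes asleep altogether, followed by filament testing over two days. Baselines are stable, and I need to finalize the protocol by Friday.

What will these rats be doing when the drug reaches the cord? They will be lying motionless, and that worries me. Astrocyte Gq activation seems to strengthen nociceptive synapses when touch and movement drive Aβ fibers during the opening minutes, and to weaken them otherwise. I could spend two days timing a hypersensitivity that never began. Putting the reporter rats under too would not rescue it, and neither would a longer recovery.

So I need awake dosing above all, and I will proceed as follows.

1. I will habituate everyone to handling, then repeat the baselines.
2. I will give 3 mg/kg CNO intraperitoneally to awake rats of both vectors and let them roam straight away. If spinal delivery is essential, I will implant catheters days ahead and pilot that route, since this dependence has not been tested with intrathecal dosing.
3. I will handle each rat identically and log its activity for at least 15 minutes.
4. If pilot variability says I have enough animals, I will add anesthetized groups of both vectors, dosed through preimplanted cannulas to limit touch. I predict thresholds close to baseline throughout. Weaker synapses are not grounds enough to promise analgesia.
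5. I will measure at about 1.5, 4.5, 24 and 48 hours, expecting the awake effect to wear off near the end.
6. I will subtract each rat's baseline, take the mean hM3Dq change minus the mean reporter change, and compare that quantity across dosing conditions.
7. Before trusting any null, I will verify expression and hypersensitivity in the awake group. A separate 90-minute c-Fos cohort could help, since anesthesia should shift labeling toward Pax2-positive inhibitory cells and away from presumed excitatory ones.

Could I just shorten the anesthesia? That is untested, so I would need an awake comparison anyway. I should also write that missing sensory input is the likely explanation, supported chiefly by recordings, and that my behavioral data cannot exclude a direct anesthetic effect.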